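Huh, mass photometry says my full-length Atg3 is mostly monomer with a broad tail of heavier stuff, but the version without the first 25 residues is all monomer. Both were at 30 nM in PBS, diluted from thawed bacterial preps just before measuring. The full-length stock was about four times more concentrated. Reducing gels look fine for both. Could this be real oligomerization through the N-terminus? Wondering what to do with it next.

It could be, but my best bet is some aggregation in the more concentrated stock during freezing and thawing. A defined oligomer should give peaks at multiples of the monomer mass, and a broad tail looks more like aggregates that survive dilution. The N-terminus forms a membrane-binding amphipathic helix, so it could also just be sticky, or possibly carry bacterial lipid through purification. Deleting it would remove the tail either way. Your reducing gels would miss both of those and disulfide-linked material.

The quickest check is to spin both stocks hard (100,000 g for 20 minutes), recheck their concentrations and remeasure beside a PBS blank, since Atg3 is near the lower mass limit. If the tail disappears, it was probably aggregate. Also run a nonreducing gel and treat an aliquot with 5 mM fresh DTT. If that fixes it, keep TCEP in the storage buffer.

If the tail persists, gel-filter both proteins and measure the monomer fractions unfrozen, from matched stock concentrations, at 10 to 100 nM. Real association should give discrete peaks that grow with concentration and reverse on dilution. Weak association could fall apart at these levels, so SEC-MALS at micromolar concentrations is my fallback. At this stage, also check chloroform and methanol extracts of both stocks and a buffer blank for phospholipid by thin-layer chromatography. If it's there, wash the immobilized protein with CHAPS, dialyze and remeasure.

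Only if the heavier species re-form from clean, lipid-free monomer is it worth mutating the helix's hydrophobic face and crosslinking with and without liposomes. Otherwise, flash-freeze more dilute aliquots with 10% glycerol and move on.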